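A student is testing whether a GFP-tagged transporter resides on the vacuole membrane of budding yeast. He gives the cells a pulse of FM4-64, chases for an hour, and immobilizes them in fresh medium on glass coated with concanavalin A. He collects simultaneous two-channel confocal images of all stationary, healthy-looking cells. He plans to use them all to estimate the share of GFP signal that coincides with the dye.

1. When can accepting every healthy-looking cell distort FM4-64 overlap?

It can in immobilized Tetrahymena, which may develop dye-filled, apparently multivesicular phagosomes as mounts age, especially in polyethylene oxide. There, only cells showing few or none in the dye channel should be measured.

2. Does that concern apply here?

It does not, because budding yeast do not phagocytose. Their stained vacuoles are the intended target.

3. How should he proceed?

He should keep his cells, threshold each channel, and divide summed GFP intensity in shared pixels by that in the whole GFP mask.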